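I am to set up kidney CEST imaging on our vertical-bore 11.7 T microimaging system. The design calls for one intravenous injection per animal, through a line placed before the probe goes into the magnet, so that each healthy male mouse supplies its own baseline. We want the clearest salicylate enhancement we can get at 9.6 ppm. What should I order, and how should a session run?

I should order aspirin DL-lysine. Sodium salicylate was my first thought, because aspirin produces no CEST signal until it loses its acetyl group, and a precursor sounds like a slower route to the same contrast at best. In healthy male mouse kidneys at this field and the dose below, though, the aspirin formulation gives about three times as much contrast, mole for mole. It also climbs faster and peaks no later. Standing the magnet upright doesn't change its field strength.

My session will run as follows.

1. I will load the line to deliver 100 µL of 300 mM aspirin DL-lysine.
2. I will choose a slice containing kidney and muscle, then collect an unsaturated reference, S0, and baseline images at +9.6 and −9.6 ppm, saturating for 3 seconds at 6 µT each time.
3. I will inject and keep alternating offsets for about 70 minutes. The dose is high, roughly 240 mg/kg as aspirin, and its tolerability is unsettled, so I will watch for toxicity during scanning and recovery.
4. I will calculate [S(−9.6) − S(+9.6)]/S0 and subtract the pre-injection mean.
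5. I will smooth over about 20 images, remembering that this can conceal short delays.

Is this certain to work? For these animals, this dose and this field, the advantage is established, but that doesn't guarantee that my setup is right. My check is that kidney contrast rises clearly above baseline and crests at 30–40 minutes while muscle stays level. I couldn't promise the gain at another dose or in another organ. There I would compare equimolar aspirin DL-lysine, sodium salicylate and salicylate plus DL-lysine, following a few mice each for at least an hour.

The present job falls within the known conditions, so I am going ahead with aspirin DL-lysine.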